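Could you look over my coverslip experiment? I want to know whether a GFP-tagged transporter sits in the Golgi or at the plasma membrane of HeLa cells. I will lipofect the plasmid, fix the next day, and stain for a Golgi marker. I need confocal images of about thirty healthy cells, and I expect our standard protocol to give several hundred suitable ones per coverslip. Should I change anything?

Your standard transfection will do. Plasmid lipofection can kill more than half of a sensitive cancer line, much of it by apoptosis, and that matters when an experiment runs short of living, expressing cells. In that case, the caspase inhibitor Q-VD-OPh is worth adding before the complexes. You need thirty cells and will have hundreds to choose from, so a greater yield would not alter your conclusion about where the transporter sits.

Put your effort into the imaging. Include an untransfected coverslip to establish background and singly labeled samples to check bleed-through. Choose well-spread cells with intact nuclei and low to moderate GFP, because heavy overexpression can strand a membrane protein in the secretory pathway. Set those criteria before looking at the localization, and sample fields from across the coverslip. Collect short stacks through each cell so that you can distinguish the cell surface from internal membranes, then compare GFP with the Golgi stain.

Go ahead with ordinary lipofection, without an inhibitor, and collect your thirty cells.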